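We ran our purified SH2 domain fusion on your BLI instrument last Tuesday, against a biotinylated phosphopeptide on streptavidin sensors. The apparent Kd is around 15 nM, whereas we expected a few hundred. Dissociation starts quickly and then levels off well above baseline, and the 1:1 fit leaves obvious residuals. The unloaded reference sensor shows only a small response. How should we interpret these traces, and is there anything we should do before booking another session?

My best bet is avidity, particularly if your fusion partner is GST or Fc. Both dimerise, so one molecule can grip two neighbouring peptides. Singly bound protein leaves quickly while doubly bound protein lingers, giving your plateau and an artificially tight Kd. I wouldn't report the 15 nM, or rescue it with a 2:1 fit. The small reference response argues against sticking to the sensor itself.

The cleanest fix is to cleave off the tag, remove it and any uncut fusion, and collect the monomer by size exclusion. If your tag is already monomeric, aggregates become the main suspect, especially if the signal keeps creeping up during association. The same column will reveal and remove them. Rebinding to a crowded surface can also slow dissociation, since SH2 domains associate quickly.

Before booking, check whether the fast dissociation phase takes up a larger share at higher protein concentrations, as expected when dimers compete for peptide. Then prepare the cleaved domain, keeping some fusion for comparison.

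Start the next session by testing both proteins at your original peptide loading and at roughly five and twenty times less. Avidity should fade with lower loading and disappear with cleavage. Adding about 10 µM unbiotinylated phosphopeptide to one dissociation well is a useful check, because it should speed up a tail caused by bridging or rebinding, whereas stuck aggregates will largely remain.

For the measurement, use the lowest loading that gives a clear signal and a twofold series from about 5 µM to 40 nM, in buffer with 0.05% Tween 20 and 0.1% BSA. Include a loaded sensor in buffer alone for drift and an unphosphorylated peptide for specificity. Fit the equilibrium responses, as the kinetics may be too fast to resolve.

If the tag has to stay, use fluorescence polarisation with a labelled peptide, or ITC if protein is plentiful. With the peptide free in solution, the dimer has nothing to bridge.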